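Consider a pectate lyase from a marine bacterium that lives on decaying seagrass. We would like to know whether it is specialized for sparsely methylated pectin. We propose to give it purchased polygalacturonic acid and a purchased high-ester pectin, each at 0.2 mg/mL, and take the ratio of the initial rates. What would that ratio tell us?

Start with one product at concentration S. Under Michaelis-Menten kinetics, v = Vmax × S/(Km + S). For products A and B, therefore,

vA/vB = (VmaxA/VmaxB) × (KmB + S)/(KmA + S).

At low S, this is the ratio of their Vmax/Km values. At high S, it approaches the ratio of their Vmax values. If Km differs tenfold and Vmax is equal, the same enzyme shows anything from a tenfold preference to none.

Next, these constants belong to whole products. Smaller pectins can react faster, which I think reflects chain length itself, and size can influence the rate more than methylation does. Two products supply one difference, from which we cannot solve for two contributions. The procedure follows from these points.

1. Measure methylation, size distribution, galacturonic acid and acetylation, since labels can be wrong.

2. Change size alone. Sonicate some high-ester pectin and establish that it is smaller but equally methylated. Assay both versions and polygalacturonic acid at 0.1 and 2 mg/mL to see whether this enzyme responds to shortening or changes its preference.

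3. Obtain enough products to solve for each contribution. Assay about fifteen, excluding rhamnogalacturonans, at 0.5 mg/mL. A starting buffer is 50 mM Tris, pH 8.0, with 1 mM calcium chloride. With standardized molecular weight W, methylation M, galacturonic acid G and acetylation C, fit

activity = b0 + b1W + b2M + b3M² + b4G + b5C.

4. Verify that W and M are not strongly correlated, or their effects remain entangled. Refit with each product omitted to expose dependence on one bottle.

5. Vary S from 0.01 to 2 mg/mL on three high-molecular-weight pectins near 0, 55 and 80% methylation. Inspect for substrate inhibition, then compare Km and Vmax/Km. A curve far from its plateau determines only Vmax/Km.

We will call the seagrass enzyme selective for low methylation only if the adjusted effect and the curves both support it, and only at the concentrations where they do.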